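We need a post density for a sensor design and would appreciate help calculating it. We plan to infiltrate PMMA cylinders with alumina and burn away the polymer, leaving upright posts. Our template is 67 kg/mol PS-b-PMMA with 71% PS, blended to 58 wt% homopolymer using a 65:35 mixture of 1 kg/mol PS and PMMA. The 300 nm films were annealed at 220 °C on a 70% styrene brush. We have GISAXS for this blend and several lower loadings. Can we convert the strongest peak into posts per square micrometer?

Hold off on the density until you have established orientation, because this template will probably give you alumina wires lying flat. A 70% styrene brush stands cylinders up in neat copolymer. In your blend, plentiful short chains probably collect at the substrate, since chain ends favor a hard wall. Horizontal cylinders then let the PS matrix and its homopolymer cover the brush, compensating for the excluded PMMA.

1. Estimate total PS as (1 − h)f + hs, where h is the homopolymer mass fraction and f and s are the PS fractions of the copolymer and additive. Yours is 0.42 × 0.71 + 0.58 × 0.65, or about 0.68. Cylinders are plausible, since lamellae appear below roughly 0.46–0.60, depending on the additive ratio.

2. Check the loading. Expect poor order below about 0.2, the best order around 0.5–0.6, and disorder beginning somewhere between 0.5 and 0.7, earlier for PMMA-rich additions. Your blend should order well.

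3. Consider what each orientation keeps from the substrate. Lying cylinders exclude only your minority homopolymer, PMMA, while satisfying the brush's preference for PS. Horizontal is therefore the working prediction.

4. Follow the primary peak, q*, from your lowest loading onward. If the dominant in-plane peak ends up near (√3/2)q*, assign horizontal cylinders. Treating it as q* would inflate the spacing by about 15% and yield a density for posts that do not exist.

5. Examine a cross section all the way to the brush. Hexagonal dots on top could be spheres.

6. Only if columns span the film, calculate their separation as a = 4π/(√3q*) and their density as 2/(√3a²), with a in micrometers.

If the cylinders lie flat, screen other brushes using this exact formulation before infiltrating. Evidence beyond these conditions is lacking, and the substrate enrichment is an inference, so I cannot name a replacement brush with confidence.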